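When is a stained spot not a pollen grain? Viability software divides stained grains by total grains. Some varieties carry little blobs, probably expelled cytoplasm, that enter only the stained count, making those varieties look healthier. Any program that recognises things by appearance can admit impostors, and samples needn't contain them equally.

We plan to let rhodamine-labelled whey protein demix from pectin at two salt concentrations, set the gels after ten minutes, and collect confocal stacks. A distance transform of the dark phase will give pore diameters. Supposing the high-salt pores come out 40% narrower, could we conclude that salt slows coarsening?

This analysis accepts anything bright as a wall, much as the pollen counter accepts blobs as grains. Protein droplets stranded inside pores would be the impostors, but would lower the result, because distance is measured to the nearest bright voxel. We could credit salt with slowing growth when it merely changes droplet trapping.

Coarsening hydrogels can trap matrix droplets in just one formulation, and a central speck can halve the inscribed diameter despite correct segmentation. For whey this is only a suspicion, so check before concluding.

1. Inspect pore interiors at both salt concentrations.
2. Identify protein islands entirely surrounded by pore space in 3D.
3. Reassign them to pore space in a copy of the mask, and recalculate.
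4. Validate against manual wall-to-wall diameters, ignoring droplets. A real difference in wall spacing should survive.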